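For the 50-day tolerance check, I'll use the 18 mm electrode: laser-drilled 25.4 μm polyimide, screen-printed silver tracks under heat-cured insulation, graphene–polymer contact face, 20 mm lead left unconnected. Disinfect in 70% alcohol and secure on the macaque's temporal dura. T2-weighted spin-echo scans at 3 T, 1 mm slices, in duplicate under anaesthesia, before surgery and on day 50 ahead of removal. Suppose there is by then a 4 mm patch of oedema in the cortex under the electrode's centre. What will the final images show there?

Oedema lengthens T2, so the patch should be brighter than normal cortex. At 4 mm across, it will span roughly four slices.

To hide it, the electrode would have to disturb the field several millimetres into the brain. Silver, graphene and polyimide are not ferromagnetic, and the printed layers are probably only tens of micrometres thick. Any static field disturbance will be small and concentrated at the edges, and the spin echo refocuses static dephasing. Thin tracks and a resistive graphene–polymer face should give little radiofrequency shielding. The unconnected 20 mm lead is far below resonant length, which is roughly 12–15 cm in tissue at 3 T. The electrode should thus appear, at most, as a thin dark line at the dura, with the cortex beneath it readable.

The day-50 images will show the oedema as a bright patch about 4 mm across under the electrode's centre, present in both duplicates and absent from the preoperative scans.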